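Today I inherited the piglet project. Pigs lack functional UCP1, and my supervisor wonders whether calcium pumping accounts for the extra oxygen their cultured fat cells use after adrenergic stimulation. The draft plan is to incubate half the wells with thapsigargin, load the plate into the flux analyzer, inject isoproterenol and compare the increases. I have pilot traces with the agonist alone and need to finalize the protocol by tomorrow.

Above all, I must record respiration before adding thapsigargin. The drug can lift resting respiration while leaving the peak alone, so pretreatment could shrink the apparent response without inhibiting anything. Subtracting drug-only wells would carry the same error.

I will therefore record the untreated level (B), inject 5 μM thapsigargin or vehicle, read for about an hour (D), and follow 100 nM isoproterenol to its peak (P). Oligomycin, to check ATP linkage, and antimycin A go last. From group means, I will calculate the sensitive fraction as 1 − (P − B)drug / (P − B)vehicle.

A smaller P − D alone would only tell me that the starting level moved. To argue for dependence, I need P − B to fall in healthy cells.

What little evidence there is comes from mouse cells, so I will inspect D − B in ours. I also want FCCP wells to check for a respiratory ceiling, with SERCA2 knockdown and calcium chelation as independent tests.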